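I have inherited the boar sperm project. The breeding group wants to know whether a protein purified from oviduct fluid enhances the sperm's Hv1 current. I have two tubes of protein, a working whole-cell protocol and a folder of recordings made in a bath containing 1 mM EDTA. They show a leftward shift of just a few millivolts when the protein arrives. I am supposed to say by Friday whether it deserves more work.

A shift this small could come from a weak activator, or from a strong one acting on channels that EDTA has already pushed toward opening. External chelator moves Hv1 activation by about −40 mV in HEK293T cells, enough to hide albumin's effect. In human sperm it moves only about −10 mV, and albumin still works. I cannot assume either figure for boar, so I need to measure it.

My first job is a bath with no chelator or added divalent ions. I will compare that bath, protein alone, 1 mM EDTA alone and both together, all at the same pH. For each, I will calculate G = I/(V − Vrev) using the measured reversal potential and fit a Boltzmann curve for the midpoint. Friday's answer should rest on protein versus plain bath.

If a large shift appears, zinc removal is still a possible explanation. I would then express the channel, test a weak zinc-binding mutant and S3–S4 loop mutants, and look for association by FRET alongside an unrelated protein of similar mass.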